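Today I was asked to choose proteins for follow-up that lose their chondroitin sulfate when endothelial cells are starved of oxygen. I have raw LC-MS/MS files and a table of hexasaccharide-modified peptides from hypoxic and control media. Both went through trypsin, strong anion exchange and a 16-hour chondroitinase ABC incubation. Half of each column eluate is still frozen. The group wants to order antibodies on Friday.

Before ranking anything, I need to know what absence from this table means. Hypoxic cultures may shed more nucleic acid, which would accompany the chains through anion exchange and inhibit the lyase. A fully occupied site could then survive mainly as an octasaccharide and vanish from the table.

I will first reanalyze the files, allowing serine additions of 993.2809 + 379.1115n + 79.9568s Da for n = 0 to 4 extra disaccharides and s sulfates. Any site that reappears with a longer stub still had a chain.

The real remedy lies with the frozen halves. I will desalt them and run a two-hour benzonase digest at 37 °C in 50 mM Tris-HCl (pH 8.0) with 2 mM MgCl2 and 1 mM CaCl2. Only after heat inactivation and ultrafiltration will they receive chondroitinase.

I cannot assume this effect carries over to endothelial cells, so a portion of each will skip the nuclease. I will shortlist losses that persist after cleanup, and avoid crediting long stubs to hypoxia until inhibition is excluded.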